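A hasty reader of a whole-tissue genetic analysis might decide that a regulatory protein is unimportant because its binding sites show no excess of influential variants. If it works in just one cell type, however, unrelated sites can overwhelm that excess. A null result for a mixture need not hold for its ingredients.

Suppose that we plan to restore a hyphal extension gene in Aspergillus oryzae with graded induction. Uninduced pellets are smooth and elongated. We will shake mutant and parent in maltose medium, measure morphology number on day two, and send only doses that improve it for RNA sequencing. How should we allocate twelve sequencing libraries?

The allocation rests on a composite, which may conceal a responding ingredient.

| Role | Tissue | Pellets |
|---|---|---|
| Summary | Pooled enrichment | Morphology number |
| Real signal | One cell type's sites | Falling aspect ratio |
| Concealed by | Dilution from other sites | Cancellation by falling solidity |
| Overlooked | A regulator | A rescuing dose |

In A. niger, patchy regrowth of normal hyphae can lower solidity enough to hold the score flat while shape recovers. In A. oryzae this is a suspicion, so plot both components against dose to see whether they fall together. Inspect the edges before reading low solidity as decline. Then rank doses on closeness to the parent in diameter, aspect ratio and pelleted percentage, and sequence triplicates of both strains, uninduced and at the best dose.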